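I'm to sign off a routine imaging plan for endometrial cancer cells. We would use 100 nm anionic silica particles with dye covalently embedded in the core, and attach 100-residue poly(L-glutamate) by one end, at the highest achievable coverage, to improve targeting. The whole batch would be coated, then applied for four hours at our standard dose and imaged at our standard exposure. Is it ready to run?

Most people would ask about dye leaching, but this dye is bonded inside the core.

What catches my attention is the assumption that more of a targeting molecule means more binding, however it is fixed in place. Long chains competing for room stretch away from their support. They probably make a hydrated layer that cells have trouble touching, and the support's own binding can be lost beneath it.

On anionic liposomes, in one ovarian cancer line, dense end-grafting of this polymer drops association about tenfold below bare particles. Adsorbing it over poly(L-arginine) lifts association about tenfold. Our silica would stand in for the liposome, with the same chains similarly crowded, so I suspect that the images would be dim and we would wrongly call these cells poor at taking up particles. A negative zeta potential would give no warning.

It is only a suspicion, because both core and cells differ. Grafts can also go the other way, as lipid-anchored hyaluronan does in CD44-rich liver cancer cells. I shouldn't order ten times the material on a borrowed number.

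I won't approve coating the whole batch yet. I'll keep one portion bare, graft a second, and layer a third with poly(L-arginine) followed by poly(L-glutamate). Our cells will get bare and layered particles at the standard dose, and grafted ones at 1, 3, 10 and 20 times that. After subtracting autofluorescence and correcting for brightness, I'll divide each signal per dose by the bare value, staying in the linear range. If the graft falls below bare, the rest of the batch will be layered or left uncoated, whichever performs better.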